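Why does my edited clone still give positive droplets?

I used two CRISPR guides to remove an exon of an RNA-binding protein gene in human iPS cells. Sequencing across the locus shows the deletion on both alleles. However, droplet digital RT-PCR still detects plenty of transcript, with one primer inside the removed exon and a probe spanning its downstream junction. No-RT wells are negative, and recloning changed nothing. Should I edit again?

Identify the amplified molecule before editing again. Many human genes have retrocopies, which arose when their spliced RNA was copied back into a chromosome. A recent copy may match your primers and junction probe, and your deletion would leave it in place. Its RNA would then light up droplets just as the parent's does. Negative no-RT wells only exclude a DNA template.

Run the full spliced mRNA through BLAT or BLAST against more than one human assembly, looking for intronless hits, and align them with your assay. Next, amplify the region from the edited cells' cDNA in an ordinary tube, widening the amplicon if needed to include distinguishing bases while keeping one primer in the deleted exon. Clone the product and sequence several inserts. Variants matching another locus identify a copy, whereas parental sequence suggests contamination or a remaining intact allele.

If a copy is responsible, redesign the primers so their 3' ends sit on differences, and confirm that unedited cells stay positive while your clone falls to background. How often this happens is uncertain, so let the sequences decide.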